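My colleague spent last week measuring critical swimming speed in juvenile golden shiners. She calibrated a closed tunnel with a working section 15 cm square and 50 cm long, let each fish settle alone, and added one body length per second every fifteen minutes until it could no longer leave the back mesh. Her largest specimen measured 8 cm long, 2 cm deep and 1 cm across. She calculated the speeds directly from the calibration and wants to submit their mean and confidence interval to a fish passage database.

Her analysis is appropriate. The thing to check in such work is whether the tunnel itself limited performance. When a body occupies around 9% of the section, critical speed can come out more than a fifth below its value at 2%, although the traditional 10% limit is met and the tail never touches a wall. Correcting for solid blocking afterwards makes up little of the difference. Values intended for passage design should therefore come from a section with roughly 2% blockage or less.

Her dimensions settle the matter. The largest shiner has a cross-section of π × 2 × 1 / 4, or about 1.6 cm², in an opening of 225 cm². It blocks just 0.7%. The section is also more than six body lengths long, comfortably above the four recommended for bursting and regaining position. The standard correction would alter her speeds by about 0.2%, which is negligible.

She has no reason to repeat the work in a bigger tunnel. She should submit the mean and interval as planned, along with the temperature, fish sizes, section dimensions and step protocol.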